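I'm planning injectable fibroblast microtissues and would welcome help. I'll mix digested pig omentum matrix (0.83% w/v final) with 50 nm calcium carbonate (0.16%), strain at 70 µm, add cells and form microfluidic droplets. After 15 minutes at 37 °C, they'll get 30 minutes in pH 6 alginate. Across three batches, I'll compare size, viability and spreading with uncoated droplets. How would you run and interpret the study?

Warming gels the matrix, and mildly acidic alginate then dissolves the carbonate, releasing calcium that crosslinks a shell around each droplet. The loading supplies up to about 16 mM calcium within the core, enough for local gelation.

The nanoparticles might alter viscosity or stiffness, changing droplet formation and cell spreading. However, 0.16% w/v is only about 0.06% by volume, far below the percent-level loading usually needed for appreciable reinforcement. Straining removes large aggregates, and drawing both arms from one mixture gives them the same starting cores.

The pH 6 bath could stress cells, but substantial fibroblast death within 30 minutes is unlikely, particularly with dissolving carbonate buffering their surroundings.

The study can run as planned. Neutralise the digest as usual before adding carbonate and cells, and keep it cold until droplets form. After gelation, recover the droplets from the oil, split each batch, coat half with gentle mixing, and wash promptly into medium. Measure core diameter and shell thickness separately, using fluorescent alginate if needed, and assess viability and spreading at around days zero, one, three and seven. The likeliest result is a larger outer diameter with similar viability and spreading within the core, while the non-adhesive shell limits outgrowth. That would indicate a cell-compatible coating.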